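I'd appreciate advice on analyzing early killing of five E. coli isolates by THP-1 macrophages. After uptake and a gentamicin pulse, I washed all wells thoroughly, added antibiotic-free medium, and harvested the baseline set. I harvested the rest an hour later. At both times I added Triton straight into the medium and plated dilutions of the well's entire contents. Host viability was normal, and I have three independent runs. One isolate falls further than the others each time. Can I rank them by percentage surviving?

Yes, the usual calculation suits your design. Such rankings become misleading when gentamicin stays on during the survival period, because bacteria that exit alive are killed outside and scored as cleared. Your hour passed without antibiotic in the medium, and you plated medium and cells together. A bacterium that left a macrophage was still counted, so you need no separate measurement of release.

1. Convert colonies to colony-forming units per well, allowing for dilution and plated volume.
2. Average the technical replicates within each run.
3. For each isolate, divide the final count by that run's baseline and multiply by 100. This accounts for differences in uptake.
4. Compare the log-transformed ratios with run as a blocking factor, adjusting for multiple comparisons if you test every pair.
5. Plot all three runs, and order the isolates by geometric mean, with confidence intervals.

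If the gap is clear against the variation between runs, report that your lowest isolate survived least well. Describe the outcome as net survival in the whole culture over one hour.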